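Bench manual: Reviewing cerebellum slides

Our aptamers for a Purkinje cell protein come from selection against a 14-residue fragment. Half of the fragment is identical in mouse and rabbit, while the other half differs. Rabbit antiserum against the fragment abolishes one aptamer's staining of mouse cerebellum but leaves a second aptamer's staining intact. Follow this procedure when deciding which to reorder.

The conserved half may have raised few antibodies, leaving room for a genuine aptamer however much antiserum you add.

1. Load antiserum-coated protein A beads with or without peptide, then wash, so that retained peptide is antibody-bound.
2. Add each aptamer separately, wash, elute and quantify by real-time PCR. Peptide-dependent recovery of only the unblocked aptamer supports a second epitope.
3. Stain with aptamer premixed with a 50-fold molar excess of recombinant target to test the tissue signal. It should fade while an unrelated aptamer's persists.
4. Keep both candidates meanwhile, because failed blocking alone leaves specificity unresolved.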